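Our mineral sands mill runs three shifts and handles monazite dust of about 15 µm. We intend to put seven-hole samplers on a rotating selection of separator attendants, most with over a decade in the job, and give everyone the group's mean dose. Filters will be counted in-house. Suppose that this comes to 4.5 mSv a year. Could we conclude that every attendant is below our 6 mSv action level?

Best answer: No. You would be making a claim about each individual from an indirect, pooled measurement. A mean says little about its highest member, and if the collector loses material, the mean itself is low. A margin protects you only when it exceeds those errors.

Your margin is a factor of 1.3. Seven-hole heads can read twofold low or worse at this particle size, and colleagues can differ twofold. These faults are probably part of the reason that bioassay in this industry can put thorium intake three to four times above air records. That ratio may not be yours, but you could easily clear someone who is over the level.

Long-serving people this close to an action level need their air estimates tested against urine or lung measurements. Confirm that the expected signal exceeds detection limits and the background in unexposed controls, then send repeated 24-hour urines for ICP-MS. Divide each net result by the ICRP Type S prediction for 1 Bq/day over that person's service, and compare with air data for those years. Also switch to a head validated at 15 µm, correct for alpha self-absorption, sample the same individuals repeatedly, and match breathing rate to workload. If the two estimates still disagree, investigate and reassess that attendant's intake.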